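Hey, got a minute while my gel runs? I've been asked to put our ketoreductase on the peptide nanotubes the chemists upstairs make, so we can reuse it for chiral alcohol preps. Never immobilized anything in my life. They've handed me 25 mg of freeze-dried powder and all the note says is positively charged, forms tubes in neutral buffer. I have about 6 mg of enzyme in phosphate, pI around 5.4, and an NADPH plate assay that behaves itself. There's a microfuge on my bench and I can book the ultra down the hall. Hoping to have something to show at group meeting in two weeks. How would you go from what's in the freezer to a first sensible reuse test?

I'd simply adsorb it, since your enzyme is negative at neutral pH and should stick to positive tubes.

- Assemble 5 mg of powder at about 10 mg/mL in 20 mM HEPES, pH 7.2. Sonicate briefly and leave it three days at room temperature. Desalt 1 mg of enzyme into the same buffer, because phosphate competes for binding.
- Check that the tubes pellet after 15 minutes at full microfuge speed. If not, try the ultra at 100,000 g for 30 minutes, or up to 400,000 g for an hour if the rotor allows. Discard the supernatant and resuspend in fresh buffer, since unassembled peptide can inhibit some enzymes that tolerate finished tubes.
- Mix 0.5 mg portions with 10, 25 and 50 µg of enzyme in 250 µL for an hour at 4 °C. Spin and wash twice.
- Assay supernatants, washes and resuspended pellets against free enzyme. Include tubes plus NADPH without enzyme, since they scatter at 340 nm and may bind the cofactor.
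- In week two, take the best loading through five cycles in triplicate. React for a fixed time, consuming under a third of the NADPH, then spin, read the supernatant, wash and add fresh ketone and cofactor.

If NADPH keeps falling in the removed supernatant, enzyme is leaching or tubes are escaping. Spin harder first, then try crosslinking with 0.05% glutaraldehyde for 30 minutes. If it binds but loses activity, try 50 mM NaCl to soften the interaction.

For group meeting, show percent bound and activity per cycle. Real preps will also need cofactor recycling, usually glucose and glucose dehydrogenase.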